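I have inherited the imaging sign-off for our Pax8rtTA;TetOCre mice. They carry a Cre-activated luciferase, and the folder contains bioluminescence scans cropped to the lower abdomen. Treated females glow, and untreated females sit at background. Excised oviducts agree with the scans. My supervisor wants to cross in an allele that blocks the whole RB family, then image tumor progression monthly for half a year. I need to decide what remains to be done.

These crops show where we expected Cre. I also need to look wherever blocking RB would be dangerous, and that includes the chest. This driver recombines thymic epithelium with no doxycycline, however dark the oviduct is. With all three RB proteins disabled, the thymus can crowd the lungs and kill in around two months, well short of our last scan.

A dark chest would not settle it, since a small population under the sternum is easy to miss. I'll take thymus, ovary and oviduct from six never-treated and six induced mice of matching age. I'll stain for luciferase and keratin, then score double-positive cells over all keratin-positive cells so thymocytes don't dilute the result. Little is published on this leak, so I want our own figure.

Normal thymus size in reporter animals won't reassure me. If I find labeling, we pilot the actual cross on and off drug for the six months, checking breathing, thymus weight and histology against Cre-negative littermates. Overgrowth would send me toward validating an Ovgp1 driver, since cutting the dose cannot help.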